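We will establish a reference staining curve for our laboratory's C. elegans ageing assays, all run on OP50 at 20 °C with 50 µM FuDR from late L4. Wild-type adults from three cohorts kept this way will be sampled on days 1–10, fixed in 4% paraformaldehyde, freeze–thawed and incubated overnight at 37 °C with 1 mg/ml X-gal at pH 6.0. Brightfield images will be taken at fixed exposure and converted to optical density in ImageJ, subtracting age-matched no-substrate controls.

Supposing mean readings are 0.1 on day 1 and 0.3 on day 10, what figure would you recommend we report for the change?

The first thing I considered is whether FuDR makes this curve unrepresentative. It blocks progeny production and can alter aspects of ageing, so the trajectory could differ in untreated worms. That would matter if you applied the curve to animals kept without it, but all your assays use the same dose, timing, food and temperature. FuDR-treated worms are exactly the reference population you need.

I also considered whether the ratio is an imaging artefact. Older worms are darker even without stain, and raw pixel brightness does not scale linearly with the amount of dye. Your age-matched subtraction and conversion to optical density deal with both, and readings of 0.1 to 0.3 are in a comfortable range. Body thickness, permeability or gut bacteria could contribute to the substrate-dependent signal, which would matter for a claim about the worm's enzyme concentration. For a staining reference, they are part of what the same protocol will measure in later assays.

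I would report a threefold rise in background-corrected X-gal staining from day 1 to day 10, giving the underlying values alongside it: 0.1 to 0.3, an increase of 0.2 optical density units. Take the interval from your three cohorts, bearing in mind that the ratio is more sensitive to the small day 1 value than the difference is. Label the curve as wild type on OP50 at 20 °C with 50 µM FuDR from late L4.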